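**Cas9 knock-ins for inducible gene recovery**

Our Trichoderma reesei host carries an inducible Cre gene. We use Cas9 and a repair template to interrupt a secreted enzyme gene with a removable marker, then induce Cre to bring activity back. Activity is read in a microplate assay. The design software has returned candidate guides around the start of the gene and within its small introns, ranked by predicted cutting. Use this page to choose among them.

1. **Let the final allele outrank the guide score.** However Cre is supplied, 34 bp of loxP stays behind. Inside a small intron, this can depress function considerably without altering any splice signal.
2. **Pick a guide that permits insertion about 7 bp upstream of a verified start codon.** Preserve all native bases. The marker can silence the gene from either region, but its remnant is more likely to be benign here.
3. **Build the template with directly repeated loxP sites.** Keep outer linkers minimal and exclude new start codons, since these sequences persist.
4. **Purify a correct knock-in and assay it uninduced.** Activity must be lost before its return means anything.
5. **Induce, reisolate and genotype.** Two flanking primers plus a marker primer resolve the three alleles. Accept only the wild-type length plus scar, because a lingering marker band suggests mixed nuclei.
6. **Assay a time course from equal inocula.** Include several excisants, the knock-in and the unedited host, then set the reading time and cutoff. Reports vary between groups and the evidence is modest, so this comparison must confirm recovery for each enzyme.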